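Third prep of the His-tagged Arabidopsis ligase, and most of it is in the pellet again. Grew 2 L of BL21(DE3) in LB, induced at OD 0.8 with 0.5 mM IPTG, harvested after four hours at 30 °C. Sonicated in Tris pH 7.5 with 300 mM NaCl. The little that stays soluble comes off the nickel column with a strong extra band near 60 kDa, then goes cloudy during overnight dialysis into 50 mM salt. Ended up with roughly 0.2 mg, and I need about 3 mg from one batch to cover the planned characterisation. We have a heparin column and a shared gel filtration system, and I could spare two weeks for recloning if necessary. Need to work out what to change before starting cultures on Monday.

I'd induce colder on Monday and drop the low salt dialysis. The ligase is probably misfolding, the 60 kDa band is likely the chaperone GroEL, and 50 mM salt is probably precipitating what survives.

1. Grow 4 to 6 L to OD 0.5 to 0.6, cool to 16 to 18 °C, and induce with 0.1 mM IPTG for 16 to 20 hours.
2. Lyse in 50 mM Tris pH 8, 500 mM NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP, with protease inhibitors. Sonicate in short bursts on ice.
3. Wash the nickel column with 10 to 20 volumes of buffer containing 5 mM ATP, 10 mM MgCl2 and 50 mM KCl to help release GroEL. ATP can adenylate the ligase, which matters if you plan to study that step.
4. Dilute the eluate to about 150 to 200 mM NaCl just before loading onto heparin, checking first that a small aliquot stays clear. Elute with a gradient to 1 M. This concentrates the ligase and should remove more GroEL.
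5. Use gel filtration in 300 mM NaCl and 10% glycerol if contaminants or aggregates remain, then flash freeze small aliquots.

Run equivalent amounts of total, soluble and pellet samples on a gel, and keep a sample from each later step to locate any losses. An anti-His blot will help show whether the extra band is actually a ligase fragment.

Order primers now for a cleavable His-MBP or His-SUMO fusion, and spend your two weeks on it if cold induction still leaves most of the protein insoluble. I'd choose MBP for solubility, checking that the ligase stays soluble and active after cleavage. Also check whether your construct includes an organellar targeting peptide or a long disordered N terminus, since removing it may help more than any tag. Compare new constructs in 50 mL cultures, including a Rosetta strain if the gene isn't codon optimised.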